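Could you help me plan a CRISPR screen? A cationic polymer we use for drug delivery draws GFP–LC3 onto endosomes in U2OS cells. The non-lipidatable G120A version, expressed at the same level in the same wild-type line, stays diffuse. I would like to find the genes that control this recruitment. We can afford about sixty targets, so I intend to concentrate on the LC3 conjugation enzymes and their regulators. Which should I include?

Wild-type cells expressing G120A still make their own lipidated LC3, which may outcompete the mutant. Your library could therefore target a dispensable pathway.

Before ordering, express each reporter separately in parental and ATG5-knockout cells, confirming that the knockouts lack LC3-II after chloroquine. Count endosomal puncta, subtracting each combination's vehicle baseline. If both reporters respond in knockouts, lipidation is unnecessary, so broaden the library to LC3-binding proteins. If only normal GFP–LC3 in parental cells responds, and the knockouts retain those endosomes, keep your focus. How often chemicals produce such masking is unknown.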